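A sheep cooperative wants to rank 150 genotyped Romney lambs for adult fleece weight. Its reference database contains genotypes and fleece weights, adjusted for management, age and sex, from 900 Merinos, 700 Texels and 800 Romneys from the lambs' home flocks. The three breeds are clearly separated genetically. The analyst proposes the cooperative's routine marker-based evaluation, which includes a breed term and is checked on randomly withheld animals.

Question 1. When can a fixed breed term damage a within-breed ranking from genomic BLUP?

The danger arises when the candidates' breed is absent from training. The term discards between-breed information that may help estimate allele effects, and fixed principal components can extrapolate poorly. Random validation hides these losses, so one would default to an intercept alone and compare models by withholding whole breeds.

Question 2. Does that danger apply to these lambs?

It does not, because the reference includes 800 measured Romneys from their own flocks. Models with and without the breed term should be about equally accurate. Withholding every Romney would test a problem the cooperative does not face.

Question 3. How should the analyst proceed?

The analyst should run the routine model, y = μ + breed + u + e, with Var(u) = Gσ² and the relationship matrix G including the lambs, then rank them on predicted u. Findings on structure adjustment vary between datasets, so the usual random validation should be checked by correlating predictions with fleece weights among the withheld Romneys.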